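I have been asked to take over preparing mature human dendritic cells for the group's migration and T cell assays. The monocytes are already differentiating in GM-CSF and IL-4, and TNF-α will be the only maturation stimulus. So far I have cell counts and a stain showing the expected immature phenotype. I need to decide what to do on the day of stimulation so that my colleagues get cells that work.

My first instinct is to pipette TNF-α into the existing wells. But those wells still contain IL-4, which would blunt CCR7, chemotaxis and T cell stimulation. I cannot rely on dilution when even 1 ng/mL reduces CCR7.

I will therefore harvest everything, discard the supernatant and wash three times in generous volumes of unsupplemented RPMI. The cells then get 48 hours in RPMI with 10% serum, 1000 U/mL GM-CSF and 20 ng/mL TNF-α, and nothing else. The supporting evidence is narrow, so initially I will check each donor with and without IL-4.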